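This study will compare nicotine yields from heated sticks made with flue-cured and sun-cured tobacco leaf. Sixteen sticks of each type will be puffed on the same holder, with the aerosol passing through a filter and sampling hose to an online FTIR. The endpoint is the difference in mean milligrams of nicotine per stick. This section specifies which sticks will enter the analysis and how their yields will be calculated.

No stick will be excluded automatically as conditioning. In IQOS measurements, nicotine coincides with the volatile gases at first and then trails them increasingly, probably through deposition and re-evaporation along the sampling path. Excluding early sticks there removes the least delayed data. Whether our experimental sticks share this behaviour will be checked directly, since reference cigarettes lack the shift and cannot stand in for them.

For each leaf type, twelve preliminary sticks will be run from a clean hose and unused filter. We will record the interval between the acetaldehyde and nicotine peaks, and calculate yield by integrating mass concentration times flow through the end of the tail. A thirteenth stick, after cleaning and filter replacement, will test recovery. Yields based on peak concentration will count only as upper limits.

If interval and yield are stable, all sixteen study sticks per type will be analysed. If either drifts, we will first try four runs of four, each with a cleaned hose and unused filter. As reduced delay does not guarantee better accuracy, we will adopt that design for the leaf comparison once its yields agree with direct pad collection.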